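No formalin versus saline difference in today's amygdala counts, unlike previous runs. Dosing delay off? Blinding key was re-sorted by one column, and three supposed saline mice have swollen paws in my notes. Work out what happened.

My best bet is that the blinding key got scrambled. Sorting one column on its own would detach treatments from mouse IDs, mixing the groups and flattening the difference. Saline shouldn't leave a paw obviously swollen, so those three mice probably got formalin. A wrong dosing delay could shrink the difference, but it wouldn't explain the paws.

First I'll save untouched copies of the key and counts, then recover the original assignments from version history, a backup or the injection day sheet. I'll match these to the counts by mouse ID and check them against cage cards, paw notes and any videos of licking. If the sort is responsible, the three swollen mice should come back as formalin and, with group sizes unchanged, a matching number of supposed formalin mice should become saline. Every mouse needs checking, since the sort could have affected any row.

If the original key also lists those three as saline, the next suspect is a syringe, vial or animal mix-up at injection. Supposed formalin mice with normal paws would suggest a swap, while swelling in both groups would suggest formalin got into the saline. In that case I'll make fresh solutions and use separately labeled syringes for the repeat.

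Only if the identities hold up, or the corrected groups still overlap, is the delay worth chasing. I'd compare logged dosing times with the successful runs, then look at which group moved. Low formalin counts would point to timing or a bad drug preparation, and high saline counts to stress, changed imaging settings or 4-OHT given too early. Central amygdala cells activated by handling and the needle can still be tagged at two hours, while waiting about five lets that response fade as formalin activity persists.

I won't reassign mice by their amygdala counts, because that would manufacture the result. If the key is unrecoverable, grouping by paw notes is only exploratory, and I'll repeat the cohort. Either way, I'll document the correction and have any recounts done blind.

Next time, the key gets locked as read-only, treatments get joined by ID, and I record paw appearance and injection times for every mouse.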